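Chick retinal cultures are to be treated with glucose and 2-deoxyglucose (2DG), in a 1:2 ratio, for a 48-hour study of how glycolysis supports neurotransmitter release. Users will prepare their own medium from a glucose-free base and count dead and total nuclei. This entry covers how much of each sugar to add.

1. Begin with 10 mM glucose and 20 mM 2DG. Mouse hippocampal neurons tolerate this, while limited evidence shows death rising with dilution at the same ratio. Neither finding is established for retina.
2. Compare dead-cell fractions through 96 hours with normal medium and a glucose-matched control using mannitol for 2DG. Testing low glucose alone can miss a harmful mixture.
3. Look for NADH/NAD+ below the matched control at two hours, because survival does not demonstrate inhibition.
4. Use that exact mixture only if it shows this indirect sign and survives like both controls.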